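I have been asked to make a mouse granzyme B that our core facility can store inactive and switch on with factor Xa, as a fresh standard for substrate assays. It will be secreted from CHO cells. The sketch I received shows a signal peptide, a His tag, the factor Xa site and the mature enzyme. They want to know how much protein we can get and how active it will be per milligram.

The sketch provides a place to cut, but I also need the cells to make activatable zymogen. With only a new site ahead of it, granzyme B can express poorly and show no detectable activity after treatment. I could easily blame factor Xa for that.

Trypsinogen's acidic, enterokinase-cleavable propeptide can help even though it is foreign to granzyme B. I will therefore order signal peptide, acidic propeptide, factor Xa site and mature enzyme, with the cut exposing the exact mature N-terminus. The added segment leaves on activation, so it will not be part of the active enzyme.

Support for this is narrow, the mechanism is unknown, and tag position could also matter. I will make a matched version lacking the segment, tag both at the C-terminus, and measure yield and specific activity separately.

Each gets a time course with and without factor Xa, running at least a day because activation may be slow. I will check processing by immunoblot and N-terminal sequencing, and warn users that enterokinase could also trigger the stock.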